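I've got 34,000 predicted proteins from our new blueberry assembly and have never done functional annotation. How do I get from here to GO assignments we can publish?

I would run InterProScan and eggNOG-mapper and merge their GO terms, which combines conservative domain evidence with broader orthology coverage. First keep one protein per gene, remove stop codon asterisks and transposon proteins, and run BUSCO in protein mode with the eudicot set. Aim for over 90% complete, since annotation cannot rescue poor gene models.

Run InterProScan with --goterms, in batches of a few thousand proteins. Run eggNOG-mapper in DIAMOND mode with the taxonomic scope set to Viridiplantae, and check --go_evidence, since excluding electronic evidence lowers coverage. Allow a day or two on 16 to 32 cores, or use Galaxy if you have no cluster. For readable gene descriptions, add a DIAMOND search against Swiss-Prot at an E-value of 1e-10 and at least 50% coverage.

Merge the results into one row per gene and term, retaining the source. Using a single GO release, update obsolete terms. To handle animal terms, allow those with experimental support in any green plant, plant-only terms and all their ancestors. Review conflicts with taxon constraints individually, since some real plant terms sit under ones marked non-plant. Check assignments outside this set for valid plant functions, then map the rest to their most specific allowed ancestors, recording the originals. Roughly 50 to 70% of genes with a term is normal. Spot check familiar genes, such as the anthocyanin pathway enzymes.

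PANNZER2 is a good web alternative if coverage disappoints, and Mercator4 adds plant-specific pathway categories, though these are MapMan bins rather than GO.

For publication, label the assignments as electronic (IEA), report versions, settings and coverage for each GO aspect, and deposit the table with the proteins and scripts.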